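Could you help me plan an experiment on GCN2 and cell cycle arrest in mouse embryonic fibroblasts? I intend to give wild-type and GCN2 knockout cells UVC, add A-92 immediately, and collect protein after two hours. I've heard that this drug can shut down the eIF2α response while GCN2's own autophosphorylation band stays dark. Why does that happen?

In human U2OS cells given UVC, about 5 µM A-92 does prevent the rise in eIF2α Ser51 phosphorylation while leaving GCN2 Thr899 mostly phosphorylated. Perhaps the inhibited kinase retains enough activity to modify itself, though too little to outpace the phosphatases acting on eIF2α. It could also be that Thr899 is modified before the drug takes hold and is slow to clear. Laboratories have had mixed results, so treat the split as something to watch for in your fibroblasts.

First, set up vehicle and 1.25, 2.5, 5, 10 and 20 µM A-92, each with and without UVC. Keep the exposure, immediate drug addition and two-hour harvest of your main experiment. The unirradiated dishes matter because about 20 µM raises phospho-eIF2α by itself in U2OS cells.

Second, include irradiated and unirradiated knockouts. PERK, PKR and HRI share the Ser51 site, and any response left in the knockout is one you shouldn't try to remove with more A-92.

Third, blot phosphorylated and total forms of both proteins, using an antibody that recognizes the mouse counterpart of Thr899. This is the essential step, since the GCN2 band alone could make an effective dose look useless.

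Fourth, divide phospho-eIF2α by total eIF2α in each lane. Call that ratio B for unirradiated vehicle, U for irradiated vehicle and D for irradiated cells with drug. The share of the response left is (D − B) / (U − B). Aim near zero, or for the irradiated knockout's level if it still responds.

Finally, compare the readouts. If they fall together, either can set the dose. If they separate, pretreatment might bring them into line, but your dose must suit the schedule you will actually use. Begin the arrest experiments with the lowest concentration that reaches your eIF2α target and leaves its drug-only lane at baseline.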